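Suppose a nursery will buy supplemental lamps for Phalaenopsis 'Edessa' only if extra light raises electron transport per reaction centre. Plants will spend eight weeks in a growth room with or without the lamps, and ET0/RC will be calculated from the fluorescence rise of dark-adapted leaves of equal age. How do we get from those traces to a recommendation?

A quick comparison could credit the lamps with a gain that depends on assuming photosystem II units share no excitation. In 'Edessa', estimated sharing is higher in dim light, and allowing for it can remove a flux difference's significance or reverse its direction.

Fluxes per centre are proportional to the trace's initial slope, so start there, writing F50, F100 and F300 for fluorescence at those microseconds, FJ for 2 ms and Fm for the maximum.

By 100 µs, the completed fraction of the rise to FJ is W = (F100 − F50)/(FJ − F50).

Isolated units would approach FJ exponentially. Since 50–100 µs is a fifth of 50–300 µs, they would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

Sharing flattens the start, modelled as W = WE/[1 + C × VJ × (1 − WE)], where VJ = (FJ − F50)/(Fm − F50). Rearranging gives C = (WE − W)/[VJ × W × (1 − WE)].

In this model, multiplying each trace's fluxes by its own 1 + C compensates for the flattening. Leaf optics could also bend the curve, so the product isn't necessarily truer. Test ET0/RC both ways, and recommend the lamps only if both show a gain. Call a gain seen just one way model-dependent.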